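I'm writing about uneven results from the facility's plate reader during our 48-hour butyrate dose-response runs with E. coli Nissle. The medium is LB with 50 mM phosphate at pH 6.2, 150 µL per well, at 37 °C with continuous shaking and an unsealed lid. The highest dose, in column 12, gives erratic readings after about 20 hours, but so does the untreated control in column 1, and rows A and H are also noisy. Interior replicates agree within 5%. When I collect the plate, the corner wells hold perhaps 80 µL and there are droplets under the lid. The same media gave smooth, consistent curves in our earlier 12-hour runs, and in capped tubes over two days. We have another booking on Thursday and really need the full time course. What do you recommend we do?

This is almost certainly evaporation from the outer wells, with lid condensation adding noise. Your corners have lost nearly half their volume, and the untreated edge control is affected too, so neither butyrate nor the medium is the likely cause.

For Thursday, I'd make these changes:

- Use only the inner 60 wells, and fill the perimeter with 200–250 µL sterile water. Scatter doses, controls and blanks across the interior so that dose isn't tied to position.
- Tape the lid's edge, leaving small gaps for air, and use a humidity cassette if the reader has one.
- Prewarm the plate and lid, and set the top heater 1–2 °C above the bottom if possible, to prevent droplets.

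If you need all 96 wells, use an optically clear, gas-permeable membrane instead of the lid. It can change aeration and still loses some water, so test it first and use it for all runs you compare.

If time allows, run a dummy plate overnight and check the volumes and lid. Set up capped tubes alongside Thursday's run for manual backup readings, bearing in mind that their aeration differs.

Your earlier interior data are probably usable, but repeat the control and highest dose, since both sat in wells that were drying out.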